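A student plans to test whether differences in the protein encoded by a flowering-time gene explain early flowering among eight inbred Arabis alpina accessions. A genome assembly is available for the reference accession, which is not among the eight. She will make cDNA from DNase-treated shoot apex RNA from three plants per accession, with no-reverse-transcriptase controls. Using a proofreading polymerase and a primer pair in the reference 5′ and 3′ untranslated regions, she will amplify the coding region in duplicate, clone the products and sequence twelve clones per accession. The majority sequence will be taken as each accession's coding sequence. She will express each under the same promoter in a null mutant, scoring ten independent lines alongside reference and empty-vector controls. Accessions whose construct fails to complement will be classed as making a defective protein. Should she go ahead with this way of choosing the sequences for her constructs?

Taking the majority of twelve clones is a good way to remove copying errors when all the clones represent one transcript. With a proofreading enzyme and duplicate reactions, the same error is unlikely to dominate. DNase treatment and the controls without reverse transcriptase address genomic contamination, and inbreeding makes two segregating alleles unlikely.

Inbreeding does not, however, guarantee one gene copy or one transcript. The assembly describes a different accession, so any of the eight could carry a duplication that the reference lacks. Primers in the untranslated regions could amplify both copies, or miss one whose ends have diverged. A single copy could also yield several splice forms.

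Suppose an accession makes a defective transcript and a functional one in a ratio of three to one. She would expect nine defective clones and three functional ones, and her rule would discard the functional sequence. The construct would fail in all ten lines, the controls would behave perfectly, and she would conclude that the accession makes a defective protein. Yet the plant also makes a working one.

Would the smaller share matter? It could, because the response to a flowering regulator need not be proportional to its abundance. Once there is enough protein to occupy its targets, more may change little, so a minority transcript could supply most of the normal function. If it fell short, early flowering would reflect the amount of working protein, which is a different explanation from having none.

Sequencing more clones would not rescue the rule, since it would only identify the same majority more confidently. Nor are twelve enough to exclude a minor form, as one making up a tenth of the product would be missed about 28% of the time. We cannot know whether these accessions have such forms, but we can be fairly sure her procedure would misclassify one that did.

She should therefore change how she chooses the sequences. She should establish the structure and copy number of the locus in each accession by long-read genomic sequencing, use that to guide her cDNA primers, and test each distinct coding sequence that recurs in independent amplifications. An accession should be classed as lacking functional protein only if none of its expressed forms complements.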